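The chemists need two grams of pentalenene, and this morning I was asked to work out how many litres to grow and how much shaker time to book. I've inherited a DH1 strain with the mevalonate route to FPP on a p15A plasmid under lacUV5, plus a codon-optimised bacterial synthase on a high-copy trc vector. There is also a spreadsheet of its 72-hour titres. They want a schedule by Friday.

I should move the synthase under T7 in DH1(DE3) and measure that strain before fixing the volume. Scaling from the spreadsheet could commit me to roughly three times the flasks I need, because trc can leave cells short of synthase even with an optimised gene. Leftover FPP also inhibits mevalonate kinase, so more enzyme probably helps twice.

I'll put the synthase by itself on a ColE1-type backbone and retain the moderate p15A module. I can't promise the gain, which varies between enzymes, so the old trc plasmid goes into the same new background as my control. Both get several IPTG levels and daily sampling.

For workable conditions, I'll use Terrific Broth with 4% glycerol, quarter-full flasks and one-fifth volume of nonane, at 30°C for 72 hours after induction. My titre is the overlay concentration times the remaining overlay volume, divided by the broth volume.

The litres to book will then be 2,000 mg divided by the product of titre in mg/L and fractional purification recovery. Friday's schedule will start with cloning.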